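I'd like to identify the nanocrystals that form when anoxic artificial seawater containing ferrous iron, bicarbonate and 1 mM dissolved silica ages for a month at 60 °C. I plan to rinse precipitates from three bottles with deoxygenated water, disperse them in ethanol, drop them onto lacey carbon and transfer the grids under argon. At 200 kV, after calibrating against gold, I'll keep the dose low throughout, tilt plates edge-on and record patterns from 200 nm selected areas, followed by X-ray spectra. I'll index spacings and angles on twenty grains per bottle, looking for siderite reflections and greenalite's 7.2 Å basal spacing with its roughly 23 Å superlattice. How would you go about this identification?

The first thing to weigh is whether the grains will reach the microscope unchanged. Ferrous silicates oxidize readily, and drying seawater leaves salts that diffract strongly. Your deoxygenated rinse removes the salts and dissolved silica, while argon transfer limits oxidation. Brief exposure to water and ethanol is unlikely to dissolve either candidate appreciably, and greenalite has no swelling interlayer to collapse in vacuum. The beam can amorphize greenalite and decompose siderite, but keeping the dose low and collecting diffraction before spectra deals sensibly with that.

Orientation matters because plates lying flat conceal their basal reflections. Tilting them edge-on addresses this, and lacey carbon usually holds some at accessible angles. The superlattice arises from modulation within the layers, so its visibility also depends on rotation about the plate normal and on how well ordered the crystal is. Some true greenalite grains may therefore show only the basal spacing, but sixty grains give you reasonable opportunity to find the modulation if it is developed.

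Mistaken identity would be a real concern if you relied on 7.2 Å alone, since cronstedtite and magnesium serpentines have similar spacings. The roughly 23 Å modulation, indexed angles and iron, magnesium and silicon proportions together discriminate much better. Carbonate green rust, at roughly 7.5 to 7.6 Å, should be separable with gold calibration and by its low silicon content. A 200 nm area may include several crystals or adhering amorphous silica, but overlapping lattices generally reveal themselves during indexing, and amorphous silica adds no sharp reflections. Your sampling could miss rare or coarse siderite, which would matter for phase proportions but much less for identifying the nanocrystals.

I would go ahead as planned. I am fairly confident that the risk of misidentification is low wherever spacings, angles and composition agree, with the firmest greenalite assignments coming from grains that show both periodicities.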